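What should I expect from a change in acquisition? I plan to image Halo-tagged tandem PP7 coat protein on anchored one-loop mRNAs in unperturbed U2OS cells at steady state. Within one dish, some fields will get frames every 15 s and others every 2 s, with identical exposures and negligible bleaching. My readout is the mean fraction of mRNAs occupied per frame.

Uneven labelling is the usual concern, but both sets share a dish. Long gaps do hide short-lived states, as when mouse sperm precursors die after a gene deletion and are missing from late samples. Your slower movies will likewise miss most binding visits, which average about 3.6 s on one loop.

That damages measurements that count visits or link frames, such as dwell time. Yours does neither. At steady state, each frame catches a loop occupied with the same probability, however long ago the previous frame was taken.

Expect the same mean from both schedules, within sampling error. Use the 15 s interval if it suits you, and average the fractions as planned.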